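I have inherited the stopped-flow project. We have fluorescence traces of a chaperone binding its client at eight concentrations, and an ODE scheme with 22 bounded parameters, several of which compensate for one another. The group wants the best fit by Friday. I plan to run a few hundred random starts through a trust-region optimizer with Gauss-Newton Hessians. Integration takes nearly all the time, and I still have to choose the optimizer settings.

My instinct is to solve each trust-region subproblem exactly, since the algebra costs almost nothing. But Gauss-Newton only approximates the curvature, and an exact step probably follows its errors more faithfully. I should expect more successful starts per gradient evaluation from steps confined to the gradient–Newton plane.

With the bound-scaled gradient ĝ and Hessian H, I will get the Newton direction −H⁺ĝ by SVD least squares, since compensating parameters can make H singular. I will orthonormalize that direction and ĝ into Q, minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ no larger than the trust radius, and scale Qq back to parameter space. My bounds stay physically plausible, because loosening them tends to hurt.

Experience differs between labs, so I need a pilot of both solvers from identical starts. I will count runs within two negative log-likelihood units of the best pooled fit and divide by total gradient evaluations. I want the raw count too, because quitting early can look efficient. If exact steps clearly win, I will use them.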